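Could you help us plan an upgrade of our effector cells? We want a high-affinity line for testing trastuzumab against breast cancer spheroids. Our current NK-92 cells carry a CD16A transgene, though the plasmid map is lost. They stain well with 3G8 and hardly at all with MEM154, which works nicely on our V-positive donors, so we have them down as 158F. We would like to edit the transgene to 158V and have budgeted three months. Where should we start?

Start by sequencing, because your cells may already be V. NK-92 expressing 158V can stain well with 3G8 yet weakly with MEM154, probably because they carry much less receptor than donor NK cells. Your donor controls therefore cannot establish F in this line.

Sequence its cDNA across residues 48 and 158, alongside parental cells and a no-reverse-transcriptase control. Until then, record the variant as undetermined and order no editing reagents. If the transgene is V, skip the edit. If it is F, proceed, and confirm the conversion by sequence too, since successfully edited cells may remain MEM154-dim.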